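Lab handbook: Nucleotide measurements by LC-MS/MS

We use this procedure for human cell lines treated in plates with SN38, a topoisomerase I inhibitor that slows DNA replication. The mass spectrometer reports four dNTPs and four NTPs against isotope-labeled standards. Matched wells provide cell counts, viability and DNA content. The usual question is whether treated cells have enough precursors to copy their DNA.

Most people first divide each dNTP by summed NTPs. However, SN38 can double or triple NTPs per cell, making an unchanged dNTP look depleted.

1. Write down your prediction. If ribonucleotide reductase keeps working while replication slows, unused dNTPs should accumulate.
2. Count intact cells at several doses and times. Dead cells lose nucleotides but still contribute biomass, which also mimics shortage.
3. Compare summed NTPs per intact cell between treated and control wells. This matters most because it decides your denominator.
4. If that value shifts either way, use dNTPs per intact cell. Only if it holds steady should you divide treated dNTP/ΣNTP by control dNTP/ΣNTP. Report absolute amounts too.
5. Read all four dNTPs together, because responses differ. SN38 may raise mainly dATP and dTTP. Several marked decreases after proper normalization suggest restricted supply, but one modest dip does not establish it.
6. Inspect DNA content, since crowding in early S phase changes average pools.

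Findings vary between laboratories, so confirm the pattern in each cell line.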